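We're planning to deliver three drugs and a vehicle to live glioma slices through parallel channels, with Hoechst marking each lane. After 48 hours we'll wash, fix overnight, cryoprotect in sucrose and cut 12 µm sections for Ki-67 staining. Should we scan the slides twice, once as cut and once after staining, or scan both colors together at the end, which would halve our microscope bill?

Your map of delivery depends on a marker staying put until you look at it. Whenever a marker can travel in the meantime, everything it reaches gets attributed to the original application. Neuroanatomists meet this when a tracer injected into the cerebellum also infects a nearby cell group, probably by flowing along a fiber tract, and adds false connections to their map.

For you, the Hoechst lanes are the injection and the tissue between them is the neighbor. Stray dye would widen or erase the lanes, so you would average poorly exposed cells with treated ones and might discard an effective drug.

The analogy can't tell you when the movement happens. In tumor slices, Hoechst can keep its pattern through fixation and sectioning, yet reach every nucleus once the section is wet. Residual dye entering dead, permeable cells is the likely explanation.

Pay for both scans. Warm the slides in a closed box with desiccant, air-dry them in the dark, and take the first scan with no buffer, mountant or coverslip. Confirm that the lanes are visible before staining. Afterwards, register the Ki-67 scan by tissue landmarks and copy the lane centers over from the dry one.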